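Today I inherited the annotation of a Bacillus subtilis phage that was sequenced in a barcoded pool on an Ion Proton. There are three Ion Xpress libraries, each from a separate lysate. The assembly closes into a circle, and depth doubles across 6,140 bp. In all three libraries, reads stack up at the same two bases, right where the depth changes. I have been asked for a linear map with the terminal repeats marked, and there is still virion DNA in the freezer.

What do three matching libraries actually tell me? They show that this preparation yields the same fragment ends each time. If it loses terminal DNA, the stacks and the depth changes will all move inward together. Separate lysates do not protect me from that.

Ion Xpress data can get one end right and fall about 75 bp short at the other. That size rests on little evidence, so I cannot just add it, but I have no reason to think the Proton would recover DNA missing from a library.

I therefore need run-off Sanger reads at both ends. I will place outward-facing primers within the repeat, 150–250 bp from each stack, and sequence the frozen virion DNA directly, reading far beyond the expected stop. In each trace I will look for an untemplated A where the signal drops by about half. The preceding base is the end, and I will recompute the length from those two bases.

Until then, my map will say: "Ends approximate; either may extend roughly 75 bp further. Repeat likely at least 6,140 bp."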